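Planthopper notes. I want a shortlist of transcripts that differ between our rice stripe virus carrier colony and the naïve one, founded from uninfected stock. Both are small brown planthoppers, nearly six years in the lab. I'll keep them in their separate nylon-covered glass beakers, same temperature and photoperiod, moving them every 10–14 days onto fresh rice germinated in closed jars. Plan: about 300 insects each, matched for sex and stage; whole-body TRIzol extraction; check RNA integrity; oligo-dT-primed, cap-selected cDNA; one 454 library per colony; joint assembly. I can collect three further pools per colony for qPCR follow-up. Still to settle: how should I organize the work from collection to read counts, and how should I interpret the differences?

My first question is whether the naïve colony is still virus-free. Rice stripe virus arrives through infected mothers or feeding on infected plants, and uninfected founders, separate covered beakers and seedlings raised in closed jars block those routes. A substantial fraction would need to be infected to flatten the contrast, which is unlikely. RT-PCR on the extracted RNA is enough confirmation, and is better than counting viral reads because this virus lacks poly(A) tails.

Six years apart also allows genetic drift and changes in symbiont load. These could shift some transcripts as much as infection does. That leaves a list of colony differences valid, but limits my attributing any one of them to the virus.

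I'll go ahead, collecting matched insects at the same time of day and interval after transfer, freezing them immediately, and checking the carrier frequency in some individuals. I'll collect the three further pools independently and process both colonies side by side. After trimming and removing duplicate reads, I'll assemble jointly, flag viral, fungal, bacterial and rice contigs, and map each library back separately, normalising to its insect-mapped reads. I'll rank by fold change with adequate read support, treating the single libraries as a screen, then test the leaders by qPCR in the further pools against stable reference genes. Those that hold up are reproducible differences between the carrier and naïve colonies, and candidates for a virus response. Showing causation would take a later infection experiment within one stock.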